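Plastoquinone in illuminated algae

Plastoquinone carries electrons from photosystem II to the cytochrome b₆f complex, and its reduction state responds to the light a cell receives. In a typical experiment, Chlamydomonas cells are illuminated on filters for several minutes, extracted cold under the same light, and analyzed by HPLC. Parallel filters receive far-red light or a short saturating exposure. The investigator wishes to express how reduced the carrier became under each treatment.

The primary result is F, the reduced share of all cellular plastoquinone. To obtain it, divide the plastoquinol signal of an untreated aliquot by that of a matching aliquot reduced with 5 mM NaBH₄. Report it alongside the far-red reference (F_ox), the saturating reference (F_red), and the spectrum, intensity and duration of illumination.

It is tempting to regard the references as the limits of a fixed photoactive pool. However, 30 seconds of saturating light reaches only the rapidly accessible molecules and leaves about half the total reduced. Several minutes of ordinary growth light can raise this to around two-thirds. Agreement with the inhibitor DBMIB supports the brief reference but places no limit on longer exposures.

The quantity 100 × (F − F_ox)/(F_red − F_ox) is therefore an index that may exceed 100%. Never truncate it, compare only equal exposure times, and recalibrate for each strain and growth condition.

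Exchange with storage pools is the probable explanation, but the evidence is indirect. Investigate any excess by following F and total plastoquinone per cell over time.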